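Why might supplying something important make so little difference? A binding protein ought to withstand more heat once its partner molecule is added, but sometimes gains nothing until it has been extensively dialysed. It probably emerges from purification with that partner still attached.

Similarly, a gene that restores DNA methylation in mutant mouse marrow can look weak beside an empty-vector control. Control cells that retain some methylating enzyme partly recover in culture, probably by using it. Both controls seem to have had some of the treatment already.

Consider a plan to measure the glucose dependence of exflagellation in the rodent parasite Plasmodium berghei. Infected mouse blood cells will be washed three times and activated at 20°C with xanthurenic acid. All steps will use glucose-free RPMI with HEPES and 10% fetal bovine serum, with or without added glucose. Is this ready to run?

Like the retained ligand and the residual enzyme, serum glucose gives the control a head start, and could make a real requirement vanish. But thorough removal, useful for the protein, may backfire here. In P. falciparum, serum-free exflagellation is erratic despite plentiful glucose, apparently because another serum ingredient is needed. Keeping 0.1% human serum gives full exflagellation with glucose and none without, since it adds about 5 µM against a half-maximal need near 100 µM.

Those values may not transfer to another species and serum, so calibrate first. Titrate serum from 10% through 0.1% to zero in both washes and activation, with and without 2 g/L glucose, using at least three independent preparations. Adopt a level at which the glucose arm reliably matches its 10% counterpart and the other arm shows no centres.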